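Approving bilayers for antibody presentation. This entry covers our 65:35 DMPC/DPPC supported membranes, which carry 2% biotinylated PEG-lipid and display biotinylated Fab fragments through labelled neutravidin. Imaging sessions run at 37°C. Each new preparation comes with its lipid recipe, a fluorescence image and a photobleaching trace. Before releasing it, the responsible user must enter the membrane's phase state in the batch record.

The usual practice is to consult a phase diagram or scan bare lipid, but both omit the protein. Just above the melting range, neutravidin binding can apparently create gel nanodomains while fluorescence stays uniform and recovers fully.

1. Record 3 µm atomic force microscopy fields at 37°C, add the working protein dose, and repeat after an hour. Give this pair priority, because it reveals what coupling changes.

2. Prepare neighbouring compositions and pure DMPC with matching support, anchors, loading and temperature. Slight slowing is recognizable only against a fully fluid reference.

3. Bleach a uniform disc briefly, and calculate D = 0.224w²/t from its radius and half-time. Calculate R = (final − postbleach)/(prebleach − postbleach) to assess connectivity.

4. Plot both against composition. D below the plateau suggests obstacles, while reduced R as well indicates fragmenting fluid.

5. Scan coated DMPC and test whether warming reversibly clears any patches, because the evidence for gel is indirect and protein clusters can resemble it.

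6. Record "connected fluid, nanodomains possible" until these checks are complete. For single-phase work, select a composition well inside the plateau.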